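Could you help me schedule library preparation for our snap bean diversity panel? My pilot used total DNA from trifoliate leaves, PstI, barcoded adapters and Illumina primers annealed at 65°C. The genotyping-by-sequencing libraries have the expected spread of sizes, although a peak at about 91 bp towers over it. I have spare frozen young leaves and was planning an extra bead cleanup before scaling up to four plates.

A quick cleanup would make the libraries look fixed while leaving every new PCR feeding the same competitor. Your peak resembles primer dimer, but in this material it is probably a mitochondrial amplicon, apparently started by partly matched primers. That mechanism remains unproven.

Start by processing mitochondrial, chloroplast, nuclear, total and lambda DNA, plus water. Suspect reagents if lambda or water produces the peak, and mitochondria if only total and mitochondrial templates do.

Next, repeat the pilot with the two changes that matter most. Grind your spare leaves frozen and suspend them in 0.5% Triton X-100, 1% beta-mercaptoethanol, 50 mM NaCl and 100 mM Tris-HCl (pH 8). Spin for 10 minutes at 200 g, discard the liquid containing released organelle DNA, and extract the pellet.

Then discourage partial pairing with primers long enough to bind at 72°C. Follow 2 minutes at 95°C with roughly 24 two-step cycles (95°C and 72°C, 20 seconds apiece) and 5 minutes at 72°C.

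Scale up when unselected traces show a diminished peak and a preserved spread. Gel-purify the final pools at 200 to 500 bp.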